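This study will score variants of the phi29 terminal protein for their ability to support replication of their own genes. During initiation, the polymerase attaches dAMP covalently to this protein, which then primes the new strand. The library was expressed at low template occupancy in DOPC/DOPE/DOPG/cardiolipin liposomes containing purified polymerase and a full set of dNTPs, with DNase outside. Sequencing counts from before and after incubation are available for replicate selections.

The usual analysis credits each variant with its own enrichment, which misleads when a free nucleotide product escapes and feeds other liposomes. Selections of that kind warrant about 30 mol% cholesterol and a control mixing separately encapsulated active and inactive templates. Here, nucleotides are supplied throughout and the priming product is protein-bound, so that flaw does not apply.

We will therefore use the data as collected. Each variant's score will be log2(final frequency/initial frequency), minus the corresponding wild-type value. We will flag low counts and report the mean and spread across replicates.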